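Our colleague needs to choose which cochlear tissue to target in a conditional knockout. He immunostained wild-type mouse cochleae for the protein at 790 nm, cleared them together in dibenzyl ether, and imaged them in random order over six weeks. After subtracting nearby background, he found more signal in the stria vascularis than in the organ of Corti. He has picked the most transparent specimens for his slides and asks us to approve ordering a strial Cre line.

The order should wait, because these images cannot establish that the protein is mainly strial. Once cochleae have spent one to two weeks in dibenzyl ether (DBE), the stria begins to fluoresce nonspecifically at 647 nm and almost always at 790 nm. This can grow brighter than real labelling while the dye remains sound. Randomisation does not remove it, and nearby tissue does not share it. Pigment also fades during storage, so his clearest specimens may be the most misleading.

He should first look separately at scans from the first week, then confirm the location with fresh material:

1. Above all, tie clearing to the bookings. Start only the next session's cochleae, about three days beforehand, and finish imaging within a week of clearing.
2. Stagger the staining, or keep the remainder dark in PBS with azide at 4 °C, a sensible but unvalidated hold.
3. Remove surplus bone and vessels, and set each cochlea in 1% low-melt agarose, with its modiolus at right angles to the optical path. Never rock or shake it, as the organ of Corti may rupture.
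4. Dehydrate through 20, 40, 60, 80 and 100% ethanol at an hour per step, with occasional inversion, and leave overnight in new 100%.
5. Give three hours in two parts dichloromethane to one part ethanol, two 15-minute changes of pure dichloromethane, and roughly a day in DBE. If the chamber holds ethyl cinnamate, equilibrate in that for at least an hour.
6. Run no-primary controls on the same timetable, plotting intensity against days stored for each region and channel. The timings are only qualitative, so a climbing strial curve should set his deadline.

If bookings are unpredictable, he can go directly from ethanol into ethyl cinnamate overnight and store for several weeks, dark at room temperature, after checking that residual pigment does not hide strial staining. Moving the old specimens into it is not an established rescue.

The strial line is justified if promptly imaged cochleae still show that enrichment, well above their controls.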